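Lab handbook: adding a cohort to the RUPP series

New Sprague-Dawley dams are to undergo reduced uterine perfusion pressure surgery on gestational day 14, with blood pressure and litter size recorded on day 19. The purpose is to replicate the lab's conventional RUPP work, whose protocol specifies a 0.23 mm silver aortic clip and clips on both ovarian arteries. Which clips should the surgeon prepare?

This aortic clip cuts downstream flow by about 85% at placement, which matters when a project needs a 35–40% reduction or spared hindquarters. This cohort is a replication, so it needs the original operation.

1. Prepare the same 0.23 mm aortic clips and ovarian clips, because altering them would change the model being compared.
2. Match the earlier timing, anesthesia and shams, so the cohorts remain comparable.
3. Check the hind legs during recovery, since they share the restriction.
4. Record the initial restriction as severe, for an accurate methods section, and run the cohort as planned.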